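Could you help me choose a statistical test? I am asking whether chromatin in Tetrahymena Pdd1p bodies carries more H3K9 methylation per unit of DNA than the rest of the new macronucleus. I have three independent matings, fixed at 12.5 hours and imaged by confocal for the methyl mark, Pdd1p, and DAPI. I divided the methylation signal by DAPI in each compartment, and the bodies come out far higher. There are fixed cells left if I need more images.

Change the denominator before testing anything. These bodies give little DAPI signal despite heavy labeling by anti-DNA antibody, so their DNA is probably enriched. Dividing by DAPI could inflate your effect or create it entirely. There is no established correction, and swapping dyes is unsafe while the cause remains unknown.

1. Stain your remaining cells for the mark, Pdd1p, and double-stranded DNA, using separately detectable antibodies. Choose a DNA antibody without sequence preference, and titrate it until contrast is steady.
2. Make sure its signal disappears with DNase or when that antibody is omitted, and survives RNase.
3. Draw regions from Pdd1p. For every channel, including DAPI, obtain R = (body mean − background) / (nucleoplasm mean − background).
4. Support the DNA localization with fluorescence in situ hybridization for an eliminated repeat.
5. Divide the mark's R by the DNA antibody's R. Average the logarithms within each mating, and compare those three averages with zero by a one-sample t-test.

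Call the outcome a staining ratio. The antibody's support is qualitative, and its binding varies with accessibility.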